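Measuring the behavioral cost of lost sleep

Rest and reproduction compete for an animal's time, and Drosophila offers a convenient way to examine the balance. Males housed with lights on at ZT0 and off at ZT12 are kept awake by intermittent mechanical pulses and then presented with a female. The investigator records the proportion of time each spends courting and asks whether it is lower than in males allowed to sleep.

The customary design applies pulses from ZT12 to ZT0 and tests soon afterward. Its weakness is that courtship largely survives this treatment, inviting the false conclusion that sleep is irrelevant. A deficit emerges when the twelve hours run from ZT16 to ZT4, and becomes severe with sixteen hours.

A more informative design has three arms. One is undisturbed, one is shaken during ZT12-ZT4 for 15 seconds per minute, and one during ZT20-ZT4 for 30 seconds per minute. All begin a ten-minute assay at about ZT4.5. Window length multiplied by the fraction of time shaken is identical in the treated arms, as is recovery time. Markedly poorer courtship after the longer window therefore points to sustained sleep loss, whereas comparison with undisturbed males alone cannot exclude mechanical stress.

Parallel flies should show rebound relative to the same hours before treatment, and tested males should remain able to walk. Because the generality of these timings is uncertain, investigators should pilot their own strain and chambers and restrict their claims to the windows used.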